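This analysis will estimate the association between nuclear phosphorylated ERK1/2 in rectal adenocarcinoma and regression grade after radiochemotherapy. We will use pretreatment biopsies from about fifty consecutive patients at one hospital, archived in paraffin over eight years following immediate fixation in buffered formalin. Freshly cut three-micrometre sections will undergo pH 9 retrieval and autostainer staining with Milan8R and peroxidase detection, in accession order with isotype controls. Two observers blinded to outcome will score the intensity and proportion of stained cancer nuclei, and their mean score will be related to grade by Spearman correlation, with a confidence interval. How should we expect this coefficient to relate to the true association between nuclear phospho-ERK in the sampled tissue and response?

I start by asking what differs between these biopsies apart from their phospho-ERK. The usual worry is loss of phosphate before fixation, but these are small pretreatment samples placed straight into formalin. They avoid the long, variable ischaemia of resections, and they were handled before anyone's response existed. Remaining differences in fixation should mostly add scatter.

Next I think about the eight years of storage. Staining in accession order ties block age to staining run, and isotype controls would not reveal a drift in specific signal. A uniform loss would largely cancel in a rank correlation, whereas an age-dependent loss would reshuffle some ranks. To manufacture an association, though, that drift would have to be substantial and regression grade would also have to trend over the same years, perhaps through a change in treatment or the interval to surgery. Antigens generally keep much better in blocks than on stored slides, these sections are freshly cut, and fifty cases need only a few automated runs. Nothing given suggests both trends are present, and plotting score and grade against accession date would be an easy check.

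Finally, I consider the scoring. Peroxidase intensity is not linear in antigen, but Spearman correlation needs only the order to be preserved. Averaging two blinded observers reduces their individual errors, although it cannot remove staining variation that both see. Coarse categories and imperfect regression grading also blur the ranks. If score reliability were roughly 0.8, for illustration, a true correlation of 0.5 would appear as about 0.45.

I therefore expect the coefficient to be a reasonable estimate of the true association in the sampled tissue, with the same direction on average and a modest shrinkage towards zero. With about fifty patients, the 95% interval will extend roughly 0.2 to 0.3 either side, so sampling uncertainty will probably exceed that bias. A moderate or strong association should show, while a weak one could be missed.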